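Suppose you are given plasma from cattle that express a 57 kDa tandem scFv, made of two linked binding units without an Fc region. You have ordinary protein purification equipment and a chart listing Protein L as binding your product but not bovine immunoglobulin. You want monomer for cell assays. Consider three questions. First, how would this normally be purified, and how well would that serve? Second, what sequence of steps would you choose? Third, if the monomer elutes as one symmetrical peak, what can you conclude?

**Answer 1.** The usual approach is Protein L capture followed by size exclusion, and its flaw is that bovine proteins come through with the product. Whatever the chart suggests, the material captured from this plasma contains bovine IgG, complexes of albumin with the product, and bovine kappa light chain. This does not prove that Protein L binds them directly. Slight retention of very abundant IgG is one possibility, and carriage on the product is another.

**Answer 2.** Add a Protein G column between capture and size exclusion, and keep what does not bind. Students often dismiss this resin because an scFv has no Fc, yet that is what allows it to separate the product from IgG.

Begin by precipitating the plasma with 50% saturated ammonium sulfate. Most of the product enters the pellet, while most albumin stays dissolved. Redissolve the pellet in phosphate-buffered saline and capture on Protein L. Elute with acid, neutralize, and exchange into phosphate-buffered saline at pH 7.2. Now apply the eluate to Protein G and collect the flow-through. Most of the IgG stays on the resin, more than would stay on Protein A. Because a little IgG, albumin complexes and kappa chain are still present, continue to Superdex 200 and collect the monomer, which carries little albumin.

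**Answer 3.** You can conclude that the proteins in the peak elute together, which is weaker than saying there is only one. A species assigned to bovine kappa chain, with an apparent size of about 50 kDa on nonreducing gels, follows the 57 kDa product through size exclusion. The monomer fraction still directs immune cells to kill antigen-positive tumor cells and leaves antigen-negative cells viable, although whether the kappa chain changes its potency isn't established. Take the fraction into the cell assays, and state in your methods that it retains some bovine kappa chain.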